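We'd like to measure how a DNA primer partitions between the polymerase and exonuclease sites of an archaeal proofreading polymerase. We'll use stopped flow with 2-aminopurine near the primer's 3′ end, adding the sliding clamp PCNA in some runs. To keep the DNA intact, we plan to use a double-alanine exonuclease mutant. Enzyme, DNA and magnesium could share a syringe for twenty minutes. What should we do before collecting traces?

First establish that the primer survives those twenty minutes. Released 2-aminopurine is bright, so slow excision could be mistaken for a change in partitioning.

The reason to look comes from SARS-CoV-2 nsp14. Its supposedly dead D90A/E92A mutant gives a slow 2-aminopurine signal with its partner nsp10 in at least one preparation, yet other labs see no activity by FRET or gels. Whether your polymerase mutant cuts has to be measured.

Incubate your substrate with buffer, separately purified PCNA, mutant, mutant plus PCNA, and wild type at working concentrations. Follow fluorescence beyond your longest syringe wait, and examine the primers on a denaturing gel. Dilute wild type to establish a detection limit.

Cleavage with PCNA alone points to contamination, so repurify it. Cleavage with polymerase alone is ambiguous, because its exonuclease doesn't require the clamp. Before assigning that to the mutant, repeat with fresh protein from equipment never used for wild type.

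If the primer remains intact, proceed as planned. If it shortens, cut the contact time until loss is undetectable before collecting partitioning data.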